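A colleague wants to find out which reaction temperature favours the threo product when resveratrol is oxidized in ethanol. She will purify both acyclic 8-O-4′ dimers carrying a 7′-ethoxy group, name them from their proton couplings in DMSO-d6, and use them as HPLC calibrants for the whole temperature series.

Swapped calibrants would invert every ratio, and these couplings invite a swap, since both ethers give about 6–7 Hz in DMSO-d6. She should compare identically recorded and referenced carbon spectra in that solvent. By precedent, threo is the downfield isomer at both C-7′ (about 0.5 ppm) and C-8′ (about 1 ppm).

Would acetone-d6 give threo the larger coupling, as it does for the resveratrol-derived alcohols? My guess is that ethers may stay too close, though trying is cheap. She should calibrate with the carbon-based names, treating them as tentative unless acetone supports them.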